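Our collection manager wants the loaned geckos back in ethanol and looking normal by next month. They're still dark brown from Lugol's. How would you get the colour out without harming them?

Use sodium thiosulfate, which turns iodine into colourless iodide. Get the lender's approval and try one gecko first.

1. If they are in ethanol, step them down to water.
2. Soak in plenty of 2 to 3% (w/v) thiosulfate, swirling occasionally and changing it daily. Expect hours to a few days, and go to 5% if progress stalls.
3. Once the colour clears, wash in several changes of water over a day or two to prevent crystals forming in ethanol.
4. Step through 30%, 50% and 70% ethanol, a day or two each.

Keep a week spare, and repeat if the ethanol yellows. Ethanol changes alone also work if the lender prefers, but can take months. Record both treatments, since the geckos may remain more radiopaque despite looking normal.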